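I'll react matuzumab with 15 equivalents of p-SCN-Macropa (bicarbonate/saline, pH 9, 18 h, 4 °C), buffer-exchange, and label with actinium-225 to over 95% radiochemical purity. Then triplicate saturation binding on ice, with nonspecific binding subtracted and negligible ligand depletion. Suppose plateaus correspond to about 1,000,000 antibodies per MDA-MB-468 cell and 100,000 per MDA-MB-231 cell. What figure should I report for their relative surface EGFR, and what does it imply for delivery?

A wrong answer despite good purity and clean binding curves could originate in conjugation, since radiochemical purity shows that actinium is attached but not that the antibody still binds. Isothiocyanates modify lysines, potentially including some near the binding site. However, 15 equivalents in the cold typically attach only a few chelators among roughly 80–90 lysines, so extensive inactivation is unlikely. More importantly, the same preparation is used on both lines. With negligible depletion, weaker affinity or an inactive fraction mainly raises the concentration needed for saturation, and both curves have reached plateaus. Any error in specific activity scales both results equally and cancels in the ratio.

Counting is another step those controls would miss. Actinium-225 is usually measured through daughter emissions, and binding and washing can separate the daughters from their parent. Early counting could distort the absolute numbers, but it is unlikely to create a tenfold difference between identically handled samples. Counting after equilibrium, conveniently the next day, removes the concern.

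Finally, an IgG can occupy one or two receptors, and bivalent binding may be more common on the denser cells. This could alter the receptor ratio by twofold at the extreme, and probably by less at saturation, where antibodies compete for sites. Incubation on ice suppresses internalisation, so the plateaus reflect surface binding.

The figure to report is approximately tenfold more accessible surface EGFR on MDA-MB-468 than on MDA-MB-231, stated as about 1,000,000 versus 100,000 antibodies bound per cell. At saturation and equal specific activity, MDA-MB-468 can therefore bind about ten times as much actinium-225 per cell. This supports greater delivery to that line, although tumour dose and killing need not differ tenfold, because they also depend on antibody supply, penetration, internalisation, daughter retention and radiosensitivity.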